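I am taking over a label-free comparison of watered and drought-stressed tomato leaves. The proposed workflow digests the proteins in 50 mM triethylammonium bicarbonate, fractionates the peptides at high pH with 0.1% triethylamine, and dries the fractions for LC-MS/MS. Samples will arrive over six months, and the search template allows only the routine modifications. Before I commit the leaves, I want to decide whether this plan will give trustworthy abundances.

The plan may be fine, but it assumes that triethylamine does nothing to my peptides. At roughly 3–4.6 M and 37 °C, followed by drying, it gives them a +26.016 Da adduct from trace acetaldehyde, even when newly bought or distilled. My solutions are far weaker, and the extent in dilute amine or triethylammonium buffers isn't established. I have a risk to check. If it does occur, my template would miss the modified forms and their parents would look less abundant.

1. I'll split a pooled leaf extract. One half will follow the proposed workflow, and the other will use non-amine bases at the same pH in both digestion and fractionation, with desalting before LC-MS.
2. I'll search both once with +26.016 Da allowed on peptide N-termini and lysines. Drying and acidic chromatography don't remove the adduct, so I can't rely on them to protect me.
3. I'll inspect convincing matches and compare their peak areas with those of the unmodified forms. Adducts confined to the triethylamine half implicate those reagents. Adducts in both send me looking for another aldehyde source.
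4. If they are large enough to affect my comparison, I can adopt the non-amine workflow, provided it is clean, or test scavenging. The recipe for concentrated amine is 12 μmol n-propylamine, 179 μmol triethylamine and water to about 40 μL, left for 20 minutes at room temperature before adding 2 nmol peptide. It works on angiotensin II, but I would have to verify any adaptation to my buffers in the spectra. I would also keep it out of any later amine-reactive tagging.
5. I'll repeat the check when a bottle changes or ages, since six months of reagent drift could be confused with biology.

If the pilot shows absent or negligible adduct, I'll run the leaves as proposed. Otherwise, I'll hold them until the revised preparation passes the same check.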